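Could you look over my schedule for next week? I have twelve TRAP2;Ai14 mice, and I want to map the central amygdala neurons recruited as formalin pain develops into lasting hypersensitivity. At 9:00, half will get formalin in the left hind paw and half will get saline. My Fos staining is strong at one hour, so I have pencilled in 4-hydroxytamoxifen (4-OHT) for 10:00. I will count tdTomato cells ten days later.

Most people would dose at peak Fos, but I would move your 4-OHT to 14:00 in both groups. Restraint and needle puncture also activate the central amygdala, and the resulting CreER lingers, so even saline raises labeling at a two-hour delay. By five hours that response has largely faded, while formalin-driven activity persists.

The timing evidence is preliminary, so first pilot formalin and saline at two and five hours, alongside mice given only 4-OHT. Keep the delay where saline approaches that baseline and formalin stays high, even if another labels more cells.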